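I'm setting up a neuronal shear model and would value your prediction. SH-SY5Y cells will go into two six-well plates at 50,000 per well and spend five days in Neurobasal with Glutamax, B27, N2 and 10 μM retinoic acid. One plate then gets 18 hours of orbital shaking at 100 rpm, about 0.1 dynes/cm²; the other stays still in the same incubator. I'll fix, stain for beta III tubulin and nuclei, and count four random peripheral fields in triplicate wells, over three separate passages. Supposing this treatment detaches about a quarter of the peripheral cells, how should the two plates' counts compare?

I start by asking what separates these plates besides the shaking. They share medium, age and incubator, but they are seeded separately, and uneven plating would not cancel just because the nominal dose is the same. To erase or mimic this effect, though, one plate would need roughly a quarter fewer peripheral cells, in the same direction over three passages. From one well-mixed suspension I would expect differences of roughly 5 to 10%, with no consistent direction. Cells do tend to gather centrally in six-well plates, but I am comparing periphery with periphery, so that should cancel if the plates are handled alike and the fields lie at the same radius.

Next I wonder whether losses during staining really cancel. Differentiated SH-SY5Y cells can be loosely attached, and if the washes stripped from the still plate the very cells that shaking had already removed from the other, the gap would narrow. Hiding the effect would require washing to remove most of that vulnerable quarter. Gentle fixation before any vigorous rinsing should lose far fewer, and an equal fractional loss from both plates leaves the ratio intact.

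Finally, could the shaken periphery refill? Retinoic acid in serum-free medium slows division considerably, and 18 hours allows little regrowth or migration. Detached cells are unlikely to resettle at the edge while the medium is swirling, and most will leave when it is removed.

I therefore expect the shaken plate to show about 75% of the still plate's peripheral count, for example 75 nuclei for every 100 in the control. Beta III tubulin-positive counts should fall similarly, with the positive fraction little changed unless one cell type detaches preferentially. That figure describes the periphery, since shear varies across an orbitally shaken well.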